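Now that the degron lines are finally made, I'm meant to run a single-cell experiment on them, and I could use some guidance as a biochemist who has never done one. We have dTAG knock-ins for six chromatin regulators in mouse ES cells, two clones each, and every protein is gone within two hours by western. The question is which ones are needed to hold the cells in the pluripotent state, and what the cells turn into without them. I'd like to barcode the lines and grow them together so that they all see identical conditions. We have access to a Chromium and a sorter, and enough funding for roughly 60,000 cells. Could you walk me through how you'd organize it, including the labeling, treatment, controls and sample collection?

I'd run a pooled time course:

1. Give each clone and the untagged parent its own expressed lentiviral barcode, confirming that your 10x chemistry captures it.
2. Mix equally in serum/LIF two days before treatment.
3. Add 500 nM dTAG-13 or DMSO for 6, 24, 48 and 96 hours, refreshing daily. Stagger starts to harvest together. The parent controls for drug effects.
4. Hashtag the eight samples, sort live singlets, and load about four lanes. That gives roughly 500 cells per line per sample. Target 30,000 reads per cell.
5. Compare each clone with its DMSO control, trusting pluripotency losses and lineage markers seen in both clones.

Pilot the lines separately first, and collect earlier if any die or get outgrown. Confirm hits by washout and alkaline phosphatase colony assays.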